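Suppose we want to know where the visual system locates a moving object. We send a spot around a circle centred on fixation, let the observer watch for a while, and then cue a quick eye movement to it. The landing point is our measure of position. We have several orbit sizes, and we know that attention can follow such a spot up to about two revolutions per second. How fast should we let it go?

Set your top speed by how much undershoot you can accept. Saccades fall short long before attention fails, and at the tracking limit on a large orbit they may cover little more than half the radius. To keep about 85%, limit travel along the path to roughly 20 degrees per second. Divide that by 2π times the radius to get revolutions per second. Doubling the radius therefore halves the permitted rate. This scaling is less certain than the undershoot itself, so pilot each orbit on both sides of its limit.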